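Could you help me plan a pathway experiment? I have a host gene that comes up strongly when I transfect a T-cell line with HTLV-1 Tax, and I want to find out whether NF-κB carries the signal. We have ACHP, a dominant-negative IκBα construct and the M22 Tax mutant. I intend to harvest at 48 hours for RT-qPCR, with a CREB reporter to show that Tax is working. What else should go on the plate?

Add a dilution series of wild-type Tax, because you need to compare conditions at equal Tax protein. In T cells, Tax depends on NF-κB activity for its own stability. All three of your tools can therefore deplete it, and they could agree even if your gene responds through another pathway. This can happen with an NF-κB-independent promoter, nearly constant Tax mRNA and a normal CREB reporter signal.

1. Split every culture at harvest, using one portion for RNA and the other for a Tax western blot. Confirm that the bands lie within the linear range.
2. Assay Tax mRNA together with your target. A larger loss of protein than of transcript points to a post-transcriptional effect, and a cycloheximide chase can test for faster decay.
3. If Tax drops, use the dilution series, made in uninhibited cells and topped up to constant DNA with empty vector. Graph target fold change against measured Tax protein.
4. Read off the expected fold change at each inhibited or mutant sample's Tax level, and calculate (observed − 1) / (expected − 1). Near one, depletion could explain your result. Well below one, NF-κB probably has a further role. Draw no conclusion when the expected response is barely above baseline. Simply dividing by band intensity is unsafe because the response may be nonlinear.
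5. Run a short ACHP time course, and see whether nascent target RNA falls while Tax is still intact.

These controls are reasoned precautions and have not been validated as a protocol. The evidence comes from a few cultured lines and other groups' findings vary, so let your own blot decide whether the problem applies. Many Tax targets really do need NF-κB. Until you have the controls, describe any reduction as reflecting weaker signaling, less Tax, or both.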